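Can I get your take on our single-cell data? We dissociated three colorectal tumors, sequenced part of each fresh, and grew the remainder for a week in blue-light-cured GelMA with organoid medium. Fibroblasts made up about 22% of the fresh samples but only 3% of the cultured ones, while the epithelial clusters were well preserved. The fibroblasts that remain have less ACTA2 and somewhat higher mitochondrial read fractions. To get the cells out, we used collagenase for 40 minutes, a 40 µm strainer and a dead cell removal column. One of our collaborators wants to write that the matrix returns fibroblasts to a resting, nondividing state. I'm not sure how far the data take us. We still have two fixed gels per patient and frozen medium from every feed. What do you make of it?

The data show that you recovered fewer fibroblasts, but can't establish quiescence. My first suspect is extraction: spread fibroblasts can stay in undigested gel, catch on the strainer, or get damaged and removed by the column. Close behind is curing, since photoinitiator plus light can kill fragile stromal cells while tumor cells survive. Next come epithelial overgrowth and medium that suits fibroblasts poorly. If yours contains A83-01, TGF-β inhibition alone could lower ACTA2.

Stain one gel per patient for vimentin, pan-cytokeratin, αSMA, Ki-67 and cleaved caspase-3. Plentiful spread fibroblasts would implicate extraction, so digest completely and skip the column next time. Sparse or dying ones suggest dilution or loss. Intact, Ki-67-negative, αSMA-low cells would fit quiescence, but round ones may be dying. Procollagen I in the saved medium can help date any decline.

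Next run, check fibroblast viability a day after curing. If it's poor, reduce the exposure or try 5 mM N-acetylcysteine for two hours, washed out before embedding (unproven for colorectal fibroblasts).

Crediting the matrix needs a same-medium comparison and evidence of reactivation. For now, write "fibroblasts were underrepresented after culture and expressed less ACTA2."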